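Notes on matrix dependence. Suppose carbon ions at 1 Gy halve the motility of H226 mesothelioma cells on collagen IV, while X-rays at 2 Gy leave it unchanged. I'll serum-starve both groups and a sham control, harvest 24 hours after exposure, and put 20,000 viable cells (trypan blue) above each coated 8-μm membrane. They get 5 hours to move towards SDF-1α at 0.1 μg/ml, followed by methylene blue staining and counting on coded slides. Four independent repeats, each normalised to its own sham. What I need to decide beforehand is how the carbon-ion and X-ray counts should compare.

My first thought is that carbon ions could kill more cells than X-rays, making death look like reduced motility. However, I load equal numbers of viable cells, so earlier losses are already corrected for. Trypan blue does pass cells that are destined to die, but to mimic a halving, about half would have to fail during the five-hour assay. After 1 Gy, most killing in these cells should follow later divisions, and serum starvation slows those. I would expect only a small loss between 24 and 29 hours.

I also wonder about harvesting, since trypsin can clip the integrins and CXCR4 needed to grip collagen IV and sense SDF-1α. Brief, matched detachment should affect all groups similarly and largely cancel against the sham. The other materials offer little route to bias: trypan blue touches only a counting aliquot, and methylene blue is applied after migration and read by counting cells, so staining intensity hardly matters.

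I therefore expect carbon-ion counts of about 0.5 relative to sham and X-ray counts of about 1.0. The carbon-ion membranes should carry roughly half as many migrated cells as the X-ray membranes, and I can reasonably read that as reduced migration on collagen IV.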